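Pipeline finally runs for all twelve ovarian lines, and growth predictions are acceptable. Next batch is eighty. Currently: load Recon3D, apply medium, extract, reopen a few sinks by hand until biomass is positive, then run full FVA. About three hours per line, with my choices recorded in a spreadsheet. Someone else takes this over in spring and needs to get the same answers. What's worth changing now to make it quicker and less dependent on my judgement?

Replace the manual sink reopening with a repaired parent model and a fixed rule, and stop running full FVA by default. The first is where your judgement enters, and the second is probably most of the three hours, which timing one line will confirm.

Start by testing whether the parent grows on your medium with sinks closed. Without lipids, Recon3D 3.01 cannot, because its generic acyl groups have no synthesis route, and reopening the triglyceride sink hides this. Add a reversible cytosolic reaction converting one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA (assumed proportions) into 4 Rtotal-CoA, and make that interconvertible with Rtotal2-CoA and Rtotal3-CoA. Check that each donor is producible (cells cannot synthesise the linoleate isomer) and that no ATP or carbon appears with uptakes closed. Represent any serum lipids as explicit uptakes.

Then force biomass to be retained during extraction, with the medium applied and a minimum growth requirement if your method supports one. Together these may remove most rescues. For the rest, use a small MILP to restore the fewest Recon3D reactions needed to reach a set growth rate, say 0.01 per hour, since merely positive growth can be numerical noise. Turn your spreadsheet into a ranked list of permitted sinks, used as a last resort with tight caps, because they supply material for free and can hide real dependencies. Break ties in a fixed order, log every addition and flag lines that still fail. A sink needed by most lines usually points to a missing medium component or a shared gap, so fix that once.

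For speed, compute the flux-consistent, medium-constrained parent once per medium, after the repair. Run FVA only on the reactions you interpret, at a fixed fraction of optimal growth such as 90%. If you need every range, use Gurobi or CPLEX with parallel workers, and reserve loopless FVA for a shortlist. Lines are independent, so a cluster job array also works well: even at three hours each, eighty finish in a day with ten running at once.

For the handover, put thresholds, medium and solver settings in one configuration file under Git, pin the model and software versions, and fix the seed and thread count. Use expression thresholds that are per sample or frozen, so adding lines doesn't change earlier models. Archive the extracted models too, as solvers can choose different equally good solutions.

Before launching the eighty, rerun the twelve and investigate differences from your manual results. Then have a colleague reproduce one from the README alone, matching the reaction list exactly and growth and FVA ranges within tolerance.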